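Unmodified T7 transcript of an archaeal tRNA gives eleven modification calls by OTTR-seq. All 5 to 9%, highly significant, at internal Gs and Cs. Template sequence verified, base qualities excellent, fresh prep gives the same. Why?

This is most likely ordinary OTTR-seq background, which often exceeds 5% at G and C in archaeal tRNAs. Systematic errors reproduce well and become significant with enough depth. Alongside adjusted p < 0.05, require mismatch above 10% for G or C and 5% for A or U, as starting values to check against your control. That removes all eleven calls.

To rule out misalignment, remap to the exact transcript alone, trimming adapters and UMIs and keeping only full-length reads. If the mismatches vanish, it was mapping. If they travel together on the same reads, look for a related tRNA from contamination or index misassignment.

If they are scattered independently, that fits copying errors. To find the source, try another reverse transcriptase at a higher temperature: sites that change implicate that step, while persistent ones point to the RNA itself, including T7 errors.

Either way, use this transcript as your background at each position, and require biological calls to clearly exceed it.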